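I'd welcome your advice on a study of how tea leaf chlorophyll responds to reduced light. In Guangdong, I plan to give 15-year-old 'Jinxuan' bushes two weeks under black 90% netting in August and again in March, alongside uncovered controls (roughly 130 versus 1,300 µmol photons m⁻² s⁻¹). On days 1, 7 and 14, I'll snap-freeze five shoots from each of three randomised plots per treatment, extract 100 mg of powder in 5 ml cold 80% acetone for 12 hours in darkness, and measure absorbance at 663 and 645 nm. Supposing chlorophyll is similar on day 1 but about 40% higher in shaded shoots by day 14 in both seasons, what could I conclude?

Similar values on day 1, followed by a separation between randomised plots, would point to a response that developed under the nets. The uncovered controls account for weather and shoot development over the same fortnight. A 40% difference is also well above the usual error of this extraction, although its statistical support should come from the three plots per treatment, with shoots treated as subsamples.

Netting changes more than light intensity, so it is reasonable to ask whether something else could produce the rise. Black netting is close to spectrally neutral: it mostly blocks light or lets it through the holes, so the red to far-red ratio changes little, unlike under foliage. It will cool sunlit leaves by perhaps a few degrees and raise humidity somewhat, but these are modest shifts beside a tenfold reduction in light. For cooling to explain the result, it would have to give about the same benefit in a hot Guangdong August, when it might relieve heat stress, and in mild March, when it would be more likely to slow greening. Matching increases in both seasons make that a poor explanation. Any extra water in shaded shoots would dilute chlorophyll per unit fresh weight, working against your result.

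The direction also makes physiological sense. At roughly 130 µmol photons m⁻² s⁻¹, young tea leaves have enough light to make chlorophyll, suffer less photo-oxidative loss and invest more in light harvesting. Your two wavelengths will give chlorophyll a and b separately, and a lower a/b ratio would fit that adjustment.

You could conclude that two weeks of 90% shade raises chlorophyll concentration in 'Jinxuan' shoots by about 40% relative to full sun, in both spring and summer, with acclimation to reduced light the most reasonable explanation.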